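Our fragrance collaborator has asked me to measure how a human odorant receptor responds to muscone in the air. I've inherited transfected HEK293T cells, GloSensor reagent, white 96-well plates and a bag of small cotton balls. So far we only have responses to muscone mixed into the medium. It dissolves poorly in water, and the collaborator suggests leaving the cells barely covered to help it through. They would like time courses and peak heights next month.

I must leave 50 µL of medium in every well, carefully matched. Barely covering the cells sounds sensible on transport grounds, but going down to 20 µL would probably sacrifice about two thirds of my peak. A hydrophobic odorant doesn't earn an exception. Shallow medium may dry or osmotically stress the cells, and it holds less substrate, though I can't say which matters most.

With that fixed, this is my sequence.

1. I'll load the cells for two hours at 37 °C in CO2-independent medium with 4% GloSensor reagent.
2. I'll set each well to 50 µL, roughly 1.6 mm deep, and position a 7 mm cotton ball above the surface.
3. I'll let the plate equilibrate in the reader for 20 minutes.
4. I'll dispense 150 µL of aqueous muscone onto the cotton, beginning at 100 µM, and read every five seconds for an hour.
5. Some control balls will get vehicle and others forskolin. Forskolin doesn't evaporate, so a response would warn me that liquid is getting through.

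The basis for 50 µL is slim, and the best depth could be greater. I'll therefore run 10 µL steps from 20 µL upward, stopping before the liquid meets the cotton. At every time point I'll subtract unstimulated wells of equal volume, divide by the peak difference at 50 µL and multiply by 100. Then I'll compare peaks over at least three independent experiments.

Parallel wells will receive forskolin directly, adjusted to the same final concentration. A drop at low volume there would point toward the cells or reporter instead of muscone delivery. I'll examine raw baselines as well, because dim wells can produce impressive ratios from little signal.

If we later move to short puffs or a humidified chamber, I'll redo the series. I also won't draw conclusions about nasal mucus, which is quite different from culture medium.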